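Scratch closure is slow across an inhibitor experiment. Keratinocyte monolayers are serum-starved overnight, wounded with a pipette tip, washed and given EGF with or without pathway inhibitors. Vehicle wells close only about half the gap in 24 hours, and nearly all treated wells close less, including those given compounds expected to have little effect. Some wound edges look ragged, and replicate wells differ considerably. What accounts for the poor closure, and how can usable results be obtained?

Most likely the monolayers are stressed by starvation and wounding, so almost any added compound slows them further. Half closure in 24 hours can be normal for some keratinocytes, but the ragged edges and scatter suggest fixing the baseline first. These are the causes I'd consider, likeliest first:

- Scratching may be tearing the sheet and scraping off matrix. Wound just-confluent cultures with one light stroke of an upright 200 µL tip, then wash twice gently with warm medium. Coating with collagen I at 5 to 10 µg/cm² helps attachment.
- Starvation may be too harsh. Shorten it to 4 to 6 hours or retain 0.5% serum for HaCaT cells. For primary cells, withdraw EGF and pituitary extract and keep calcium low.
- Solvent or compound toxicity could explain the broad inhibition. Match DMSO in every well at 0.1% or less, test three doses around each compound's cellular potency, and finish with a live/dead stain.
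- The EGF may be weak. Use a fresh aliquot, stored with carrier protein, at about 10 ng/mL.

One pilot plate should separate these. Compare short and overnight starvation, each with no EGF, EGF, EGF plus DMSO, and complete medium, in triplicate. Lifted edges at time zero implicate wounding, while rescue by shorter starvation or omitting DMSO identifies those causes. Good closure only in complete medium points to the EGF or basal medium. If everything is slow, test for mycoplasma and thaw an earlier passage.

Image the same marked positions at 0, 8, 16 and 24 hours, and measure area recovered, since percentage closure depends on starting width. Exclude torn wounds at time zero and fill the outer wells with PBS. If scratches remain uneven, switch to removable silicone inserts.

Return to the inhibitors once EGF reliably beats the unstimulated control, including 1 µM erlotinib as a positive control. Many pathways contribute to closure, so some unexpected effects may prove real. Confirm those with an unrelated inhibitor.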